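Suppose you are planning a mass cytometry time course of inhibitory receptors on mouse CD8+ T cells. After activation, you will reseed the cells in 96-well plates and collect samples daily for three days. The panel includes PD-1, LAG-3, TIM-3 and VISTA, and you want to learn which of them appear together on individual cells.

Maintain the cultures at 3 × 10⁶ live cells/mL, and verify surface VISTA by flow before collecting the series.

**Why not reseed at the customary 0.5–1 × 10⁶/mL?** Activation raises VISTA, but dilution below about 3 × 10⁶/mL takes it off the surface within 24 hours. Dense cultures retain it for at least 72 hours. Any instrument would record the loss, and you could mistake a handling effect for the natural course of activation.

**How should the wells be seeded and fed?** Try 6 × 10⁵ cells in 200 µL, although the ideal volume is unsettled. Match density across samples, watch viability and medium color, and exchange only part of the medium when needed. Conditioning or oxygen depletion might explain the density effect, so restain a day after feeding or washing.

**What must you see before committing the panel?** Live cells should stain clearly above a knockout or isotype control. If they don't, examine the stain, the activation and any previous splits. If they do, start the time course and keep the remaining wells dense until harvest.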